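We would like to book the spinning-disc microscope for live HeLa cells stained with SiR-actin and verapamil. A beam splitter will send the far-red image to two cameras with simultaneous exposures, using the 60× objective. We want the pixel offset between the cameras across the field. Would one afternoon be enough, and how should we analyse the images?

Your recipe puts a probe on a living, working structure, which often changes that structure. In HeLa, this mixture can cause blebbing within an hour, probably because SiR-actin stabilises filaments. For a study of natural shape, we would recommend the weaker-binding SiR-XActin without verapamil.

That distortion only misleads, though, if the answer depends on the cells behaving normally. Your cameras see the same cell at the same instant. Any bleb will appear in both images, and cannot change the offset between them.

Keep your SiR-actin and verapamil, and book the afternoon. Collect about ten fields with sharp features reaching into the corners. Fit the shift, rotation and scale on half of the image pairs, and use the rest to measure the remaining alignment error.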